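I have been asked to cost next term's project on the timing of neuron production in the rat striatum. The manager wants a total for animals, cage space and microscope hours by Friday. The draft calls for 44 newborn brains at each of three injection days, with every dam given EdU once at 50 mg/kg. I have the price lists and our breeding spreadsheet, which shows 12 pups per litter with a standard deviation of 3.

My animal and cage costs depend on pups per dam, and that spreadsheet describes rats that never received EdU. Ours will carry labeled embryos for days, long enough for damage to emerge as cells divide. Beyond about 25 mg/kg, even one dose can cost pups, so I cannot assume 12.

For about 95% assurance, I need n × m − 1.645 × 3 × √n ≥ 44, with n pregnant dams per injection day and m pups per treated litter. Full litters require five dams. Losing a quarter would require seven, and losing half would require ten. That means 15, 21 or 30 overall. Those losses are only scenarios, since I have no firm figure for 50 mg/kg.

The better answer is to amend the draft. Neurons label well at 10 to 25 mg/kg with little change in litter size, so I will propose 25 mg/kg and cost 15 dams in staggered deliveries. I will revisit the total after the first births, entering any lost litter as zero, and check the staining before committing to microscope hours.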